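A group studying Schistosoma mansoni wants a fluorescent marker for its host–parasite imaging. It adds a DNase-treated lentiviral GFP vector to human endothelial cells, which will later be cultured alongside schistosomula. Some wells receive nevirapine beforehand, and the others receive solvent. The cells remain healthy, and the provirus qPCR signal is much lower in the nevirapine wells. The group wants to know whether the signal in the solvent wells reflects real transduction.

Such data arise because the vector must copy its RNA into DNA before integrating, and nevirapine blocks that copying while leaving contaminating plasmid untouched. The test misleads when the vector's target is an intact schistosomulum. There, treated and untreated signals can be about equal despite integration, so verification rests on heat-inactivated vector and sequenced vector–genome junctions. Here, however, the vector was applied to cultured human cells, in which nevirapine works. Read the control as usual. The drop shows that the signal depends on reverse transcription and supports genuine transduction.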